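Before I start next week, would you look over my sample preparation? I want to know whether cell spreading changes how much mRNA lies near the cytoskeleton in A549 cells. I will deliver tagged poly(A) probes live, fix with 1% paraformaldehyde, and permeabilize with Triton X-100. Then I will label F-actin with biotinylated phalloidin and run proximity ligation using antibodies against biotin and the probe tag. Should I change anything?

Puncta form where the probe tag and the filament label lie close together, so both labels must bind. When the partner is vimentin, 1% paraformaldehyde with Triton gives less signal than methanol with acetone, despite similar staining. Your partner is F-actin detected through phalloidin, and methanol disrupts phalloidin binding, so paraformaldehyde is the right choice. Include untagged-probe and actin-depolymerization controls, and compare puncta per probe volume. Go ahead with 1% paraformaldehyde in PBS for 10 minutes, then 0.2% Triton for 5 minutes, on every coverslip.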